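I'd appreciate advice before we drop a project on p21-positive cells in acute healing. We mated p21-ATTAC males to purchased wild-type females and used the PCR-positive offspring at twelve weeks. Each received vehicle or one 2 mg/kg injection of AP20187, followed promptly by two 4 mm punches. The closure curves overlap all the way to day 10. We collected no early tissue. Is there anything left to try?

Those wild-type mothers mean that all your carriers were heterozygous. One copy probably provides too little caspase at this dose, whereas two can produce an early healing delay. Without depletion data, your result is inconclusive.

First, intercross carriers, allowing about 80 pups for 20 homozygotes. Identify them with a PCR that distinguishes inserted and empty alleles.

Next, repeat the identical regimen with homozygotes in both arms, ideally alongside heterozygotes, and add drug-treated wild types. Resist moving the injection later. Skin holds p21 mRNA ready, makes the protein from roughly 90 minutes after injury, and depends on these cells most at the outset.

Then compare daily areas, divided by starting area, over days 1–3. Reserve mice for p21 protein staining at 24 hours, and score dermis and epidermis separately so that persisting keratinocytes do not conceal killing.

Experience differs among labs, and the caspase explanation is inferred, so check it directly. Depletion and delay confined to homozygotes would point to transgene dosage as the cause of your null.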